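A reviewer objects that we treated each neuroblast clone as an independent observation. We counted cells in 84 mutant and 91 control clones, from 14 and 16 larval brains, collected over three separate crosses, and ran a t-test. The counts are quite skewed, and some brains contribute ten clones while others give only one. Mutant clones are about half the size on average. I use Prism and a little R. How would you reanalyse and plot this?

The reviewer is right, because clones from one brain share its age, genotype and handling. I'd reanalyse with the brain as the unit, and a consistent twofold difference should survive.

1. Make a table with one row per clone and columns for count, genotype, brain and cross. Give every brain a unique ID.

2. Log-transform the counts, which reduces the skew and makes the comparison a fold change. Average the logs within each brain, giving 14 mutant and 16 control values.

3. Compare those in Prism with Welch's t-test. If each round of crosses included both genotypes, use a two-way ANOVA with genotype and cross instead, to account for batch differences. Back-transform the difference and its 95% confidence interval to get a ratio of geometric means.

4. Check this with a mixed model, which handles the unequal clone numbers better. In R, load lmerTest and run `m <- lmer(log(count) ~ genotype + factor(cross) + (1|brain), data = d)`, then `summary(m)`. With control as the reference level, exponentiating the genotype coefficient gives the mutant to control ratio. Cross is fixed because three levels are too few to estimate a variance well. Inspect `plot(m)`, and if the residuals look poor, try a negative binomial mixed model in glmmTMB.

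5. Draw a SuperPlot on a log axis, with clones as small grey dots and each brain's geometric mean as a larger symbol coloured by cross. Add the group estimates and confidence intervals.

Decide which analysis is primary before running either. I'd report the mixed model and give the per-brain test as support. Keep the single-clone brains, since the model weights them appropriately, and check that the effect points the same way in all three crosses. If you pooled type I and type II lineages, separate them or add lineage to the model.

In your reply, accept the point and give the ratio, interval and numbers of clones, brains and crosses.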